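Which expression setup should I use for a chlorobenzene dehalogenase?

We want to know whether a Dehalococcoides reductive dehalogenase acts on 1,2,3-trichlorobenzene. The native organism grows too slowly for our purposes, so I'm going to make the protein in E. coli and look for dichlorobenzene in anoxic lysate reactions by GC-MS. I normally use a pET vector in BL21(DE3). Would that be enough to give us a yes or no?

A T7 vector in BL21(DE3) is the standard choice, but it can give so little reductive dehalogenase activity that a negative result says little about the substrate. These proteins need cobalamin and two iron-sulfur clusters, and the strain can strongly affect how much activity you recover.

I'd first try pTrcHisA in DH5α, together with the B12 uptake helper pRSFDuet-BtuCEDFB. Don't drop the helper on the grounds that it is T7-driven and DH5α has no T7 polymerase. It can increase cofactor loading there anyway.

DH5α isn't proven better for your protein, so run four small cultures with the trc construct, covering both strains with and without helper. Feed them 1 µM hydroxocobalamin, then chill, seal and purge with nitrogen before adding cysteine, ammonium ferric citrate and 1 mM IPTG for 12 hours at 15 °C. Assay anoxic lysates from matched cell masses with 2 mM titanium(III) citrate and 2 mM methyl viologen, sampling early and the next morning.

Include TmrA with 1 mM chloroform as your positive control. If even that fails, troubleshoot oxygen exclusion and the reductant. If only the control works, examine your protein's solubility, cobalt content and other substrates. Otherwise, continue with the culture that makes the most dichlorobenzene.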